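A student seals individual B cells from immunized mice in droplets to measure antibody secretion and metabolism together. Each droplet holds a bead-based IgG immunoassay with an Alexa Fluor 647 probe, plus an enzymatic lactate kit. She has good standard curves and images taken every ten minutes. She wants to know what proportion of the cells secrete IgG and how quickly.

**What must she check before calculating secretion, and why?**

She must run live cells, including the most activated, with and without kit. Together, cells and kit can destroy the dye's signal, sometimes in over half of occupied droplets. Standards miss this, and bead-to-droplet ratios can conceal it. The evidence is narrow, so each dye and kit needs its own test.

**How does she identify affected droplets?**

Using whole-droplet intensity, she computes 100 × (first value − lowest later value) / first value. She flags losses beyond the median plus three standard deviations of occupied, kit-free droplets and checks tracking and stitching. Empty neighbors control for photobleaching, while lactate-spiked, cell-free mix controls for the reaction. Diagnostic N-acetylcysteine, at 10 mM for 30 minutes beforehand and in the droplets, should restore baseline flagging.

**Can she just discard them?**

No, because the remainder would lean toward low lactate release and perhaps high IgG secretion. She reports each condition's flagged share, with IgG recorded as unmeasurable rather than zero. She then compares secretion in unflagged and kit-free cells, relying on the latter for population estimates when many droplets fade.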